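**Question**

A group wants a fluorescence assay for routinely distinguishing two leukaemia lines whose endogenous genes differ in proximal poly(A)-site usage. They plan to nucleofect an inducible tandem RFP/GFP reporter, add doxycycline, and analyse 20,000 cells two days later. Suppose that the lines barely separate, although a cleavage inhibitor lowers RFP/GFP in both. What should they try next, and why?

**Model answer**

The known difference belongs to chromosomal genes, but the assay looks for it on unintegrated DNA. Moving a process onto such a template can blur distinctions between cell types, by a mechanism that remains unidentified. The nucleofected plasmid may thus understate the gap, leading the group to abandon a usable reporter. The inhibitor response shows only that it senses cleavage within each line.

A transient poly(A) reporter can work in that sense and still mask a line difference that integration recovers. They should keep the design and insert it with piggyBac, since reducing plasmid dose cannot be assumed to help. They need three independent pools per line, matching controls without the proximal site, and about two weeks of selection. After 48 hours of induction, control-subtracted log2(RFP/GFP) should be higher in the line whose genes favour proximal sites.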